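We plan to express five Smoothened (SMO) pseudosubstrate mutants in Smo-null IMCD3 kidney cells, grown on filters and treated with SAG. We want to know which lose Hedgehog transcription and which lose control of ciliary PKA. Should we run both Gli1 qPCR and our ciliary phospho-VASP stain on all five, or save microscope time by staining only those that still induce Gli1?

Best answer: The shortcut lets a failure at the end of a pathway speak for an earlier step. A final output can disappear while an intermediate readout still looks normal, so the unmeasured entries would be guesses. You would list every Gli1-negative mutant as unable to lower the PKA signal, possibly overcounting that defect.

In NIH/3T3 fibroblasts, W622A/R632A/R633A can suppress the reporter despite failing to induce Gli1, for unknown reasons. Labs' results are mixed, and in kidney cells this is only a suspicion, so check by running both assays on all five. Include null cells, wild type and A635S, which is designed to turn the pseudosubstrate into a substrate and does weaken suppression in fibroblasts. Confirm that ciliary SMO levels match, and give each mutant two separate scores.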